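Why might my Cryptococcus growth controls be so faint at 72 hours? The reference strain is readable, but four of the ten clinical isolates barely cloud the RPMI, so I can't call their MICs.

Most likely those four isolates just grow poorly in standard RPMI, which is common with Cryptococcus. The medium has only 0.2% glucose, the CLSI inoculum is small, and cells settled in static wells get little oxygen. A readable reference strain makes a bad batch of medium less likely.

The next possibility is a low viable inoculum, since large capsules, clumps and old cultures make turbidity a poor guide to cell number. Use fresh 48 hour colonies, vortex well, count in a haemocytometer and plate to confirm. Temperature is the other candidate, because some isolates, particularly C. deneoformans and some of the C. gattii complex, struggle at 35°C and grow well at 30°C. Check that the incubator isn't running warm.

One drug-free test should separate these. Grow the four isolates and the reference in your usual RPMI and in RPMI with 2% glucose, at your usual inoculum and at about 10⁵ cells/mL, with duplicate plates at 30°C and 35°C. Include a third, shaken plate at 35°C if you can. Keep the plates humidified, avoid airtight seals, and read at 48 and 72 hours. Resuspend before measuring absorbance, since a settled button can look like almost no growth.

Then repeat the MICs with the smallest change that works. The EUCAST method is a good choice, as it already uses 2% glucose and the higher inoculum, and calls for repeating at 30°C if Cryptococcus controls fail to reach an OD of 0.2. If growth is still poor, use yeast nitrogen base with 0.5% glucose, buffered to pH 7 with MOPS, at about 10⁴ cells/mL. Confirm the identity of any persistent poor growers, as other cryptococcal species often dislike 35°C.

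Don't call MICs from the faint plates, because weak growth can make isolates look falsely susceptible. Run all ten and your QC strain under the final conditions, and report any modification, since standard epidemiological cutoffs may no longer apply.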